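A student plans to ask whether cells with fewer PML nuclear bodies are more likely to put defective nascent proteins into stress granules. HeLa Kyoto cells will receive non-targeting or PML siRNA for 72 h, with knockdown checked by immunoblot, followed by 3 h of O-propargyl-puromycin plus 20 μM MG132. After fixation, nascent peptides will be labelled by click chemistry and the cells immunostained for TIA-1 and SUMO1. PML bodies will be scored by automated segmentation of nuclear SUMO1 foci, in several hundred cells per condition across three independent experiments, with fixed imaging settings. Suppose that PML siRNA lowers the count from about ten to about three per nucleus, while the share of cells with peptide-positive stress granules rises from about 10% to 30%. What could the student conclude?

SUMO1 is an indirect marker, so the first question is whether it could miss many PML bodies during drug treatment. PML is heavily SUMOylated, and proteasome inhibition generally makes SUMO conjugates accumulate in these bodies. Both groups also receive the same drugs. To create a false fall from ten to three, about 70% of bodies would have to persist unseen specifically after knockdown, which is unlikely when the immunoblot confirms loss of their essential scaffold.

The counting error need not cancel exactly, however. Depleted cells may have smaller, dimmer bodies that fall below the fixed threshold, while stress may produce SUMO1 foci containing no PML. Either could matter for the residual count of three, but neither plausibly reverses the reduction. Costaining a subset for PML would refine that number.

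The groups also differ in total PML protein, including the fraction outside bodies. This limits the mechanistic claim, because knockdown cannot separate loss of the structures from loss of the protein, but it leaves the comparison intact. The granule readout uses TIA-1 and the click label, so it does not depend on SUMO1 detection.

The student could reasonably conclude that PML knockdown reduces PML bodies and roughly triples the share of cells with stress granules containing puromycin-terminated peptides under this treatment. That supports the proposed relationship at the population level and is consistent with PML bodies helping to handle defective nascent proteins, although it does not show that peptides are directly rerouted from the nucleus.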